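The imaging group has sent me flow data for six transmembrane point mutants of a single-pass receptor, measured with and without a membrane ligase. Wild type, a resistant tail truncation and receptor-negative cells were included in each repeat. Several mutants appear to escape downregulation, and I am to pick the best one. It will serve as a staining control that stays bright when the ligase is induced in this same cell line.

What will be concluded from my choice? Resistant helix mutants become misleading when someone takes them to show that the ligase requires the native residues. The new side chain might simply interfere, and such a claim would need a test with the entire segment replaced by a featureless helix.

Here the mutant is only going to be a bright control in the cells where it was measured. It will do that job equally well whether it has lost a contact or gained an obstruction. The existing measurements answer the question, so I have no reason to request another construct.

I'll score each mutant as 1 − (log P − log B)/(log M − log B), taking P as geometric mean staining with ligase, M as staining without it and B as the receptor-negative background. After checking that wild type goes down and the truncation stays up, I'll choose a mutant that scores consistently near zero and has strong surface staining. Then I'll send the group its name and scores, labeled as resistant under these conditions.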